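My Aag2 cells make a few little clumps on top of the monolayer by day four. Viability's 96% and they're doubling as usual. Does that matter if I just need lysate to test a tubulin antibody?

No, that's fine for testing a tubulin antibody. Aag2 cells commonly form small clumps on top of the monolayer as they get dense, and with 96% viability and normal doubling, yours sound healthy. Harvest the clumps along with everything else.

For a western, one nearly confluent T25 is plenty. Scrape or pipette the cells off, spin at about 300 g for five minutes, and wash once with cold PBS to remove serum. Lyse in about 200 µL of RIPA with protease inhibitors for 20 minutes on ice, then clear at 14,000 g for ten minutes at 4°C. Heat in reducing sample buffer at 95°C for five minutes.

I'd load 5, 10 and 20 µg, so the same blot shows whether the signal tracks loading. Start at the supplier's recommended dilution, or 1:1,000 if there isn't one, and expect a band around 50 to 55 kDa. If you have lysate from a species the antibody is validated in, run a lane alongside, since that lets you distinguish poor recognition of mosquito tubulin from a failed blot.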